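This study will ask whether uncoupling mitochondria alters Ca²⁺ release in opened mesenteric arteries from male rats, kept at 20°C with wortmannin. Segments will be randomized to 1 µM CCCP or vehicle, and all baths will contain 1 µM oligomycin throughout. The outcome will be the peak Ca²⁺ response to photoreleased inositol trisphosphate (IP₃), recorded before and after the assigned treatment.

The analysis will be a direct comparison of CCCP with vehicle.

Oligomycin complicates interpretation when its own suppression of high-K⁺ oscillations is taken as evidence of ATP loss. In these arteries that suppression is due at least partly to reactive oxygen species. Reports differ between laboratories, so studies making that inference should check their preparation with the antioxidant MitoTEMPO.

Here oligomycin is a background common to both arms, and it spares the response to photoreleased IP₃. There is no oligomycin inhibition to misattribute. Its job is to stop the synthase from running backwards and consuming ATP after uncoupling, so antioxidant arms are unnecessary.

1. We will confirm that the oligomycin stock is active and keep exposure time, flash settings and recording intervals equal across arms.
2. Segments must give a measurable response in oligomycin before randomization. Exclusions will be reported, and no segment will be dropped for responding weakly after treatment.
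3. After background subtraction, each response will be expressed as the peak increase in fluorescence divided by the fluorescence just before the flash. Resting fluorescence will also be reported, so that baseline shifts are visible.
4. Each segment's response after treatment will be divided by its response before treatment. The vehicle arm will account for rundown and repeated photolysis.
5. These ratios will be averaged within each arm for each rat, making the animal the unit of analysis.
6. The vehicle average will be subtracted from the CCCP average for each rat, and the mean paired difference will be calculated with its 95% confidence interval.

We will report that difference as the effect of CCCP on IP₃-evoked Ca²⁺ release with the ATP synthase blocked.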